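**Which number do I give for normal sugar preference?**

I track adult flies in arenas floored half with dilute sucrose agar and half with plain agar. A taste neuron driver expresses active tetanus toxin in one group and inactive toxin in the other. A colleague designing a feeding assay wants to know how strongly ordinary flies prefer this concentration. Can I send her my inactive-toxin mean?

**Best answer:** That mean may be too low. Inactive toxin cannot cleave synaptobrevin, yet expressing it sometimes weakens behavior, leaving flies partway between non-expressing and silenced animals.

Rerun both groups alongside background-matched flies carrying UAS-TNT and the driver's empty landing site. These express neither toxin, so send her their mean. Subtract the inactive-toxin mean from it, with a confidence interval, to see whether your driver shows a shortfall at this concentration. Until then, label your number "preference in flies expressing inactive toxin" and tell her that normal preference is unmeasured.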